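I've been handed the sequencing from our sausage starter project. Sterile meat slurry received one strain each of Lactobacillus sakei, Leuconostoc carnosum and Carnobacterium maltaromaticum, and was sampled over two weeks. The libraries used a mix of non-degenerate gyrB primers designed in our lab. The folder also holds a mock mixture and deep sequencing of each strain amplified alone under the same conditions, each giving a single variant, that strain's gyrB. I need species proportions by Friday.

Most people would start by counting gyrB reads per species and dividing by the total. Do I have a reason not to?

I would if these libraries had been made with broad degenerate primers such as F64/R353. Those also pick up parE in Firmicutes, and it makes up most of the Leuconostoc and Carnobacterium reads. Ignoring it would then understate both severalfold and favour L. sakei, so I would add the two genes' counts together.

But our primers gave only gyrB from every strain, under the same PCR conditions, and nothing else went into the slurry. There is no parE signal to recover, and read shares from another primer pair don't transfer to ours. The ordinary calculation stands.

I'll denoise, match variants to the three known gyrB amplicons, and divide each species' count by the sample's gyrB total. I'll put the mock through the same steps to see whether the primer mix favours any strain. Then I'll plot the time course and label the proportions as semiquantitative.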